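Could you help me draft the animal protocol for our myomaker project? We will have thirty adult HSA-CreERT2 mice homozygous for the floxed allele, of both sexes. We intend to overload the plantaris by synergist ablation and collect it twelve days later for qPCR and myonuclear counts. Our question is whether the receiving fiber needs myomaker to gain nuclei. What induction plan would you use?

I would first try 0.075 mg/g tamoxifen intraperitoneally on five consecutive days, with nothing after the operation. A two-week gap before surgery is a reasonable extra precaution.

Expect whole-muscle myomaker mRNA to stay undiminished on that course, since its expression depends on the satellite lineage. Postoperative dosing lowers it, probably by deleting the gene in incoming nuclei, although it also adds drug and shortens the interval to harvest. The more impressive knockdown could therefore mislead you about the receiving fiber.

Not every lab sees the same pattern, so reserve mice for a pilot:

1. Compare overloaded-muscle mRNA after preoperative dosing, continued dosing with the same total, and vehicle.
2. Confirm the deleted allele by PCR in unoperated fibers.
3. Test sorted, unfused myogenic cells, including differentiating cells, at days 3–7. Deletion there only with continued dosing means lost specificity. Its absence still allows recombination after fusion.
4. Measure expression restored by new nuclei. Substantial restoration, like weak deletion, makes normal myonuclear gain inconclusive.

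If the preoperative course passes these checks, commit the remaining animals to it.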